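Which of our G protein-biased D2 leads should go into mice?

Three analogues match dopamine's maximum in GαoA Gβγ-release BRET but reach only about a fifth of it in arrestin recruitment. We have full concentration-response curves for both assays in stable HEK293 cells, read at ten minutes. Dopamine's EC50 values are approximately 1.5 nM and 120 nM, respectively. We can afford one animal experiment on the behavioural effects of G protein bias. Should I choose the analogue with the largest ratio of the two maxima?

Calculate bias from dopamine-normalised transduction coefficients before choosing, because none of these leads may be biased. Dopamine's eightyfold potency shift suggests strong GαoA amplification, under which even weak, unbiased agonists should reach 95-100%. Your ratio would simply reward the poorest arrestin recruiter.

Fit all curves within each pathway to:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n among agonists. Subtract dopamine's log(τ/KA) from each analogue's, then subtract the arrestin difference from the GαoA difference, propagating the errors. Only a result significantly above zero supports G protein bias.

Repeat with Gαi1, which is less amplified and can both separate efficacies and test whether the bias extends beyond GαoA. Keep read times matched and GRK2 levels controlled. Reports of saturation vary among labs, so check whether aripiprazole also reaches dopamine's GαoA maximum in your line.

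Advance an analogue whose bias survives these comparisons. If none does, postpone the mouse experiment.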